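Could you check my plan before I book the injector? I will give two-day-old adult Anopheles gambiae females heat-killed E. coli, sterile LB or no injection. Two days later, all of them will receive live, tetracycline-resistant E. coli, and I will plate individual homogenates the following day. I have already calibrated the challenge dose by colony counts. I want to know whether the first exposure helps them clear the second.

Go ahead with the heat-killed preparation. Killed bacteria can fail when they are injected into larvae and the effect has to survive metamorphosis, which calls for a lasting stimulus such as live cells. Both of your injections go into adults, so that concern does not apply.

Plate the heated suspension to confirm that it is sterile, assign females randomly, and run three independent batches. Compare the killed-bacteria group's counts with the LB group's, accounting for batch, and use the uninjected females to judge what wounding alone contributes.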